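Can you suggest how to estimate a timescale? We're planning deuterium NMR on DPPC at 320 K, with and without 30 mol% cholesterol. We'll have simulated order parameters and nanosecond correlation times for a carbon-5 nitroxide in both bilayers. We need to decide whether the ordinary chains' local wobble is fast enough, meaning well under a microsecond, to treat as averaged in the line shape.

You would be judging a host by its reporter, which matters whenever their difference in speed is large enough to change a decision. In simulations, this label can be three to ten times slower than its host. Cholesterol can slow it twofold while ordering the host at nearly constant time, contrary to the speed-up from a fixed-diffusion cone. The cause is unknown and reports are mixed, so check host times directly if you ever need their ratio.

All of that may happen in your bilayers, but your threshold is roughly a hundred times longer than even the label's time. No discrepancy of that size could carry the host across it. Use the nitroxide times as rough guides, and treat the local wobble as fully averaged at both compositions.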